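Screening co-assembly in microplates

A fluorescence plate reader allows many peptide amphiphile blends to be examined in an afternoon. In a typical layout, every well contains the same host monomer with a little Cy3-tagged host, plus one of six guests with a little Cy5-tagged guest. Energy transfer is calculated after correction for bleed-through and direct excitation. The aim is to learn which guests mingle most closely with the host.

Optical corrections cannot undo a dye's influence on assembly. That influence may vary among guests, so a shared donor does not ensure comparable wells. Add a matching plate with Cy5 on the host and Cy3 on each guest, keeping donor and acceptor amounts constant. If the order changes, or signals shift as much as guests differ, do not rank by fluorescence. Establish the order with untagged blends, looking for circular dichroism that departs from the composition-weighted pure signals and for host and guest deuterium exchange kinetics that converge.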